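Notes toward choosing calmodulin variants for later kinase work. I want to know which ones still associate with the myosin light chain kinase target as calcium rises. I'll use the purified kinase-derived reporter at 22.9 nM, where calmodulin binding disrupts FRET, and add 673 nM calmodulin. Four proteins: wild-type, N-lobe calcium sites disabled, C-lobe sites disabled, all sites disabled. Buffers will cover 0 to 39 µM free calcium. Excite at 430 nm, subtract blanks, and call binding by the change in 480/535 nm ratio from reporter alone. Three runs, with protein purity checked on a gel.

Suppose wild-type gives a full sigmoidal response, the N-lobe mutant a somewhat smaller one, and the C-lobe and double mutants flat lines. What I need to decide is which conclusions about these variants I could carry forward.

Calmodulin is in roughly 30-fold excess, so even a substantially weakened interaction should register. Flat lines at the reporter-alone ratio therefore mean that binding is much weaker than wild-type or fails to disrupt FRET. The N-lobe mutant's smaller plateau could reflect either lower occupancy or a different bound shape, so it does not give an affinity.

Carry forward that wild-type and the N-lobe mutant associate with the target as calcium rises, while the C-lobe and double mutants show no detectable association at 673 nM, up to 39 µM calcium. Functional C-lobe sites are necessary for this response, and N-lobe sites are dispensable for a partial one. Test the two binders for kinase activation, with the double mutant as negative control.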